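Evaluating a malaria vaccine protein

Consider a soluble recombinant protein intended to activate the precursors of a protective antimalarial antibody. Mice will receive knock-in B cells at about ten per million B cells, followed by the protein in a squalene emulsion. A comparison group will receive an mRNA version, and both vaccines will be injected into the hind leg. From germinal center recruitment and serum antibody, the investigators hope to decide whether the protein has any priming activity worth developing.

A negative result by one route is insufficient grounds for discarding a protein. The HIV Env trimer ApexGT5 illustrates why. In Sigma adjuvant, in mice with about ten PCT64 precursors per million B cells, it barely primes intramuscularly, although the same dose primes intraperitoneally. Its membrane-bound mRNA counterpart works well in muscle, so a shared injection site makes an active protein look ineffective. That behavior is established only for that system. A malaria protein in another adjuvant may succeed or fail in muscle, and it needs its own route comparison before rejection.

1. Prepare all recipients at the intended precursor frequency, since success with abundant precursors would not answer the original question.
2. Give one group the protein intramuscularly and another the same batch and dose intraperitoneally. Hold the adjuvant constant, and choose a formulation that fits the permitted volume for muscle.
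3. Include adjuvant-only animals for each route to define background.
4. Around day 13, collect serum, spleen and draining lymph nodes. Sampling only the leg's nodes could miss a response in the spleen.
5. Measure epitope-specific IgG and count transferred cells within germinal centers. Total germinal center size is inadequate because it includes host cells.

Three outcomes guide the next step. If both routes fail, the experiment is inconclusive, because scarce precursors or modest affinity can limit even an active protein. Check the protein and the cell transfer, then repeat with about 100 precursors per million.

If intramuscular protein primes well, retain the matched intramuscular design.

If only intraperitoneal protein primes, the comparison has detected a route effect without identifying its mechanism. Count the protein as capable of priming, report its limitation in muscle, and continue the priming work with intraperitoneal injections and splenic readouts.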